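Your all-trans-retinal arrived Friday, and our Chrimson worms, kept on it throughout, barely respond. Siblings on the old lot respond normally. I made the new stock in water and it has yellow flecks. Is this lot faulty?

The water is much more likely to be the problem than the lot. All-trans-retinal is practically insoluble in water, so the flecks are almost certainly undissolved retinal and your worms received very little.

1. Discard the aqueous stock. In dim light, dissolve fresh powder in absolute ethanol at 100 mM (28.4 mg/ml). It should be clear yellow, with no particles. DMSO also works.
2. Store small, tightly capped aliquots in foil at -20°C.
3. Dilute into OP50 just before seeding, at the concentration you used with the old lot. A typical choice is 100 to 500 µM, or 1 to 5 µl of stock per ml. Dry and store the plates in the dark.
4. Put sibling L4s on new lot, old lot and ethanol-only plates, and test them the next day under the same light. Your poorly responding worms should also recover after a night on the new plates.

If all the powder went into the water, you can spin down the flecks and dissolve them in ethanol for a rough check, but the concentration will be uncertain, so use fresh material for experiments.

Should the new lot fail to dissolve in ethanol, or still perform worse side by side, send us the lot number and your comparison so we can look into a replacement, and carry on with the old lot meanwhile.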